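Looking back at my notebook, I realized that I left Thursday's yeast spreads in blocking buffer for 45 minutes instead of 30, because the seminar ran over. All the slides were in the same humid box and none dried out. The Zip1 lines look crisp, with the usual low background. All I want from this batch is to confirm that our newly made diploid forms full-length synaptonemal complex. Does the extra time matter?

No, the extra 15 minutes doesn't matter. Blocking is a forgiving step, and anything from 30 minutes to an hour is routine. Drying out would have been the real risk, and your slides stayed wet. With crisp Zip1 lines and low background, you can score this batch as it is.

Look for well-spread pachytene nuclei with about 16 continuous Zip1 lines running the length of the DAPI-stained bivalents. Overlaps often lower the count slightly, and some dotty or partly synapsed nuclei are normal because cultures are never perfectly synchronous. If fully synapsed nuclei are easy to find, save a few representative images and you have your confirmation.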